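Heat shock genes can switch on in tissue sitting on ice. Cells being dissociated for RNA sequencing keep responding to the procedure despite the cold, so treating that preparation as an undisturbed baseline exaggerates their native stress expression.

Colony counts can also mislead. Candida mutants lacking the protective sugar trehalose die while being diluted in buffered saline, probably from osmotic shock, so plates understate how many were alive. Both measurements include something that preparation did to the cells.

**Practice question**

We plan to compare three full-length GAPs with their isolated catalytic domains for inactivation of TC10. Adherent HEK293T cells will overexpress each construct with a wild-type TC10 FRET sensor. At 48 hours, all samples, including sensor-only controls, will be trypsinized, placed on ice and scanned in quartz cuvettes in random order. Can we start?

Find the step that acts on live cells just before the readout, since whatever it provokes will be recorded as biology.

| Case | Handling | Distortion |
|---|---|---|
| Sequencing | Cold dissociation | Stress transcripts rise |
| Colony counts | Saline dilution | Live counts fall |
| TC10 sensor | Trypsinization | Activity falls |

The last entry is a fact to learn, since the other rows cannot predict it. Trypsinization alone moves this sensor from almost full activity to baseline, so all six constructs could appear ineffective.

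**What to change**

Identical handling cannot restore the lost range, and ice cannot be assumed to preserve it. Test GAPs in attached cells. Fix coated wells with 1% formaldehyde for 15 minutes, wash, and read from below under PBS. Use active and inactive mutant sensors and live attached controls to verify that the range survives fixation, and confirm that p50RhoGAP lowers the ratio. Use trypsinized suspensions for GEFs, whose activating effect needs a low baseline.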